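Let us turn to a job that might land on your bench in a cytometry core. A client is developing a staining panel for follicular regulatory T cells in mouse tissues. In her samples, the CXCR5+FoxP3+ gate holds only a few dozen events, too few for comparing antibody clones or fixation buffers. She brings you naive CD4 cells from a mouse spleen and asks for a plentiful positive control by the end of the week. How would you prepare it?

Put TGF-β into the wells at the moment of activation, and make it the only cytokine you supply. Given then, it induces both of her markers. Given a day later, it produces FoxP3 and next to no CXCR5.

You will want to help it along with IL-6 and IL-21, because you associate them with follicular cells. Regulatory cells from an immunised mouse can take that treatment, but freshly induced FoxP3 all but disappears. Leave IL-2 alone too. The cells make a suitable amount themselves, so adding more sacrifices CXCR5 and blocking it sacrifices FoxP3.

Here is Monday evening's work. Take a flat-bottom 96-well plate coated with anti-CD3 and anti-CD28 at 2 µg/mL each. Dispense 4×10⁴ cells per well in 200 µL complete RPMI with TGF-β, anti-IFN-γ and anti-IL-4. Reasonable doses to titrate from are 5 ng/mL TGF-β and 10 µg/mL of either antibody.

On Friday morning, 3.5 days later, expect something like two cells in five to stain for both. That estimate has only one laboratory behind it, so check yours against a well without TGF-β.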